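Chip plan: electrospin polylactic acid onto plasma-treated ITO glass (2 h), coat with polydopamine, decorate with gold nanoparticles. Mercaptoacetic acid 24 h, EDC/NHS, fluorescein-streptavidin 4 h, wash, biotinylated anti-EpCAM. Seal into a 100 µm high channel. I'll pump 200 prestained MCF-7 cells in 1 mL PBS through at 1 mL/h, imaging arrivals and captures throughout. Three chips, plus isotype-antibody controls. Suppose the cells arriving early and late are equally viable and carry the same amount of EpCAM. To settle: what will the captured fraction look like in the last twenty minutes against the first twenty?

With the cells equivalent and the flow constant, the captured fraction should change only if the surface changes during the hour.

Could early cells use up the capture area? An MCF-7 cell is roughly 15 to 20 µm across, so all 200 together would cover about 0.05 mm². Even on a small channel floor of 10 mm², that is only 0.5%. Late cells will meet an essentially empty surface, and so few captured cells will barely disturb the flow. The coating should also last, since amide links, gold-thiol bonds and biotin-streptavidin all hold for an hour in PBS, and polylactic acid degrades far more slowly than that.

Cells may settle in the syringe, so fewer could arrive late. Because arrivals are imaged, I can divide each window's captures by its own arrivals. Settling then costs precision without lowering the fraction.

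Even delivery would give about 67 cells per window per chip, or 200 across three chips. That puts the standard error of the pooled early-to-late difference at roughly five percentage points, and individual chips could differ by ten or more through chance. The isotype chips should show low capture in both windows.

The captured fraction in the last twenty minutes should be about the same as in the first twenty, within counting noise.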